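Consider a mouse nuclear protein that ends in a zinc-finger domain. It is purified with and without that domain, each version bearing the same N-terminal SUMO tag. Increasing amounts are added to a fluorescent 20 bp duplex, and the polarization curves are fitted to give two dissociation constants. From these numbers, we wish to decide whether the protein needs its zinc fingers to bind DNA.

Start with what each curve measures. Let F and T be the dissociation constants of the untagged full-length and truncated proteins. Attaching a tag multiplies them by unknown factors, f and t. The ratio we want is R = T/F, but the ratio we observe is

R(tagged) = (t × T)/(f × F) = R × (t/f).

The tag drops out only if t equals f, and using the same tag does not ensure that. Suppose it obstructs a secondary binding surface. The complete protein still holds on through its fingers, so f is near one. The truncation depends on the obstructed surface, so t is large. The fingers then get credit for damage done by the tag. Checking the tag on full-length protein measures only f.

Rearranging gives the necessary test:

Q = R(tagged)/R(untagged) = t/f.

F and T also depend on DNA length. A duplex too short to reach two surfaces at once can hide what the fingers add, so R may even lie below one on short DNA and above one on longer DNA. The procedure follows from these two dependencies.

1. Predict binding residues throughout the protein, termini included, and position tags away from them.
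2. Cleave part of each preparation, removing free tag, protease and residual fusion. Failing that, tag both proteins at each end in turn.
3. Run replicate titrations with about 1 nM labelled DNA of 20, 40 and 60 bp, holding buffer and GC content constant.
4. Compute R and Q at each length. If Q departs from one beyond replicate error, rely on untagged R.
5. Measure oligomeric state, because lost dimerization can also change T.
6. For claims about cells, compare both fusion orientations or detect untagged proteins by antibody.

The fingers are required only if binding disappears at every length, however the proteins are tagged. Weaker binding means that they contribute. The algebra cannot say how often t and f differ, and evidence on that is sparse, so measure Q for your own protein.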